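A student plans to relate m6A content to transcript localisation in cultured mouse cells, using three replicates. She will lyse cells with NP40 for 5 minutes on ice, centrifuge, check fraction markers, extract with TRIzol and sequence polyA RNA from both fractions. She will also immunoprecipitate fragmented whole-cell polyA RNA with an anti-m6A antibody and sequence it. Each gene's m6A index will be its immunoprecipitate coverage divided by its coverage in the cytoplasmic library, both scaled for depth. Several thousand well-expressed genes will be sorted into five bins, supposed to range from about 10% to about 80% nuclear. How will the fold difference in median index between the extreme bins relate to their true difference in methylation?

Each gene's RNA is divided between nucleus and cytoplasm. The immunoprecipitate draws on both pools, so its coverage is proportional to total abundance multiplied by methylation. The denominator comes from the NP40 supernatant, leaving nuclear molecules behind in the pellet. The index is therefore proportional to methylation divided by the cytoplasmic fraction. Depth scaling applies one factor to every gene and cannot correct this, while clean fraction markers merely confirm that the nuclear RNA was excluded.

A gene that is 10% nuclear has its index multiplied by 1/0.9, and one that is 80% nuclear by 1/0.2. The ratio between these is 4.5.

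Antibody background and sequence preferences could also distort the estimates, but they would have to track localisation strongly to survive taking medians over hundreds of genes. They are unlikely to rival the denominator effect.

The index ratio of the most nuclear to the least nuclear bin will therefore be roughly 4.5 times the true methylation ratio. Equal methylation would appear as 4.5-fold nuclear enrichment, and even a true halving would appear as a roughly 2.3-fold increase. She should sequence an input aliquot of the same fragmented whole-cell polyA RNA and use that as the denominator.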